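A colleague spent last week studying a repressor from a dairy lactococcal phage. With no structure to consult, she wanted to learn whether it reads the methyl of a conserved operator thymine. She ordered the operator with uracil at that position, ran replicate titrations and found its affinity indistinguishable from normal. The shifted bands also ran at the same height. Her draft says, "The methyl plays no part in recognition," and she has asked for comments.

The titrations support a narrower sentence: "The substitution has little net effect on affinity, and contact remains unresolved." Without the methyl, the repressor might distort the DNA and regain energy elsewhere. Bands can migrate together despite such local changes. This explanation rests on little evidence, so she should check her own complex.

She should make T:A, U:A, C:G and 5-methyl-C:G versions of one half-site in duplexes of about 60 base pairs and titrate each repeatedly. The crucial addition is RT ln[Kd(C)/Kd(5-methyl-C)], which she can compare with RT ln[Kd(U)/Kd(T)] and with replicate error.

She also needs DNase I footprints of singly end-labeled T, U and methylcytosine DNA, without repressor and at saturation. A uracil difference confined to the bound lanes would mean that she had compared different complexes.

If methylating cytosine restores binding with normal cleavage, recognition is supported, although physical contact is unproven. If neither pair differs, binding remains specific and the footprints agree, she can call an important contact unlikely. If both cytosine versions lose specificity, the rescue test is inconclusive.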